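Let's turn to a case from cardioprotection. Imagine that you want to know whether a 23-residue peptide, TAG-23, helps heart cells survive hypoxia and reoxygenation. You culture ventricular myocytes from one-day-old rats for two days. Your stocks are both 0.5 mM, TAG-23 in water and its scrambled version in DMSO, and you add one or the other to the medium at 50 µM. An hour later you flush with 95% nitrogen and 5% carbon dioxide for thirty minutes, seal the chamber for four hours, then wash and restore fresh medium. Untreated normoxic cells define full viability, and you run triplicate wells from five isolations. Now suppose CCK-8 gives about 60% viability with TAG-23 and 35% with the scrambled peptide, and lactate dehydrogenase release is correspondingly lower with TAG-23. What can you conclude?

Look at what each addition brings with it. Going from 0.5 mM to 50 µM is a tenfold dilution, so your scrambled wells contain 10% DMSO, while your TAG-23 wells receive 10% water. The water causes a modest, usually tolerable drop in osmolality. The DMSO is about 1.4 M, roughly a hundred times the customary 0.1%, and stays on the cells for five and a half hours before an abrupt washout.

That exposure is likely to injure neonatal myocytes through membrane damage and osmotic stress, and could easily account for the whole 25-point gap. Lactate dehydrogenase release offers no reassurance, because solvent injury would raise it while lowering the CCK-8 signal. Your untreated normoxic cells cannot separate solvent injury from hypoxic injury either.

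You therefore can't conclude that TAG-23 protects. The gap probably reflects, at least in large part, a poisoned control, and 60% may simply be the survival after hypoxia without treatment. Repeat with both peptides in the same vehicle, either water or matched DMSO at about 0.1% or less, and include vehicle-only wells under both hypoxia and normoxia. Protection would mean that TAG-23 outperforms both the matched scrambled peptide and the hypoxic vehicle control.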